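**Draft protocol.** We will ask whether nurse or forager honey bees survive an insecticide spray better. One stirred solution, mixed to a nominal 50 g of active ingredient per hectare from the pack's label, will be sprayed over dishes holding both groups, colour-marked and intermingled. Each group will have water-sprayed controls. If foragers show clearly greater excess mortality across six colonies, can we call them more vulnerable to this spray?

**Comments.** The obvious objection is that foragers die sooner anyway, but their own controls account for that.

The exposure also rests on a declared strength that nobody has verified. Batches can depart from their declarations, shifting every dose together. With commercial pesticides, this can misstate toxicity per gram of active ingredient, which is why such figures require assays of product and spray.

To mislead, however, the error must reach the claim. Here both groups meet the same liquid in the same pass, and the claim concerns only which fares worse. Whether the true rate is 40 or 65 g/ha, the observed ordering under that spray stands.

1. Mix from the label as drafted.
2. Spray both groups together.
3. Compare control-corrected mortality within colonies.
4. If the difference holds, report foragers as more vulnerable to this spray.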